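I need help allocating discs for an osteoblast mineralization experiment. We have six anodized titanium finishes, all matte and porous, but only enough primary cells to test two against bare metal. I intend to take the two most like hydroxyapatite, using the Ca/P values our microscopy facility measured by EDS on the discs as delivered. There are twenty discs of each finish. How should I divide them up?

Set aside three of each finish for cutting first, because your shortlist may be wrong. On rough coatings, EDS of the intact face can return a Ca/P up to around 0.5 above the cross-sectional value. The offset depends on the finish, so you could spend your cells on a coating with no apatite.

Get thin-film diffraction on all six. Then section the reserved discs, mount them in conductive resin, polish, and check that the coating edge remains. Ask the facility for a 12 kV line scan from metal to resin on every section. Have them average the outer 2 µm of solid coating, stopping short of the titania-rich layer, or 0.5 µm for coatings about 1 µm thick. Each disc's ratio is its mean calcium atomic percent over its mean phosphorus atomic percent.

Choose the two finishes nearest 1.67, provided diffraction backs them, as this procedure has had little validation. Keep the original readings in your report, because polishing can wash out soluble calcium. Then divide those finishes' remaining discs evenly among independent cultures, each with bare controls.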